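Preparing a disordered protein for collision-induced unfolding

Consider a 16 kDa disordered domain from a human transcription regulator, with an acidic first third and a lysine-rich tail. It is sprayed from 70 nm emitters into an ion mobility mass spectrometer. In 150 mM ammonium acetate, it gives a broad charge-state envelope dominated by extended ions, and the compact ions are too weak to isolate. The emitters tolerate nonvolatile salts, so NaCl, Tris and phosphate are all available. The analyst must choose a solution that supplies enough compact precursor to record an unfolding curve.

Exchange the protein into about 20 mM ammonium acetate, if it remains soluble there, and add no NaCl. Salt can make folded proteins appear more compact, but here it screens the attraction that draws the acidic region towards the basic tail. The chain opens in solution and emerges as more highly charged, more extended ions. Ammonium acetate screens too, and sodium adducts do little to reverse the expansion. Physiological NaCl can remove nearly all of the compact population.

1. Map the charged residues to confirm that oppositely charged regions could attract.

2. Calculate I = ½Σcᵢzᵢ² for each candidate solution, where cᵢ and zᵢ are each ion's concentration and charge. Count volatile ions, and choose the lowest workable value. The present buffer has I = 150 mM.

3. Test buffer identity separately, because ionic strength alone cannot rank different chemistries. Dilute Tris-HCl may favour compact ions, whereas phosphate may give somewhat larger ones.

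4. Fix the emitter size and gentle source settings, and record mobility for every charge state. Normalise each collision cross section (CCS) distribution to unit area, multiply it by that state's share of the spectral intensity, and sum the results. Compare the mean CCS and compact fraction across replicates. Following one state would conceal movement between states.

5. Isolate an intense, low-charge precursor whose measured mobility is compact.

6. Check that the shift arises in solution. Within a charge state, CCS should hardly depend on adduct count, and a folded protein of similar mass should not expand with salt. NMR diffusion or coarse-grained simulations can also test the direction.

This advice rests on one protein and has not been tested with unfolding curves, so these checks matter. Folded proteins, chains dominated by like-charge repulsion and specific metal binders may respond oppositely. Because sprayed ions are kinetically trapped, read the distributions as relative population shifts rather than exact solution structures.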